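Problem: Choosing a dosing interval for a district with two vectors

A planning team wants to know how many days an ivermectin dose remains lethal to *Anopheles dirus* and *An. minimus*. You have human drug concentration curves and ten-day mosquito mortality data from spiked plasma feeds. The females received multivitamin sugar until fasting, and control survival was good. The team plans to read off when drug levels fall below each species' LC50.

Cause for concern: Those LC50s may misplace both dates. Relative to equally dosed whole blood, plasma understates lethality to *An. dirus*, shortening its predicted window, and exaggerates lethality to *An. minimus*, lengthening its window. Extended vitamins can shorten the predicted *An. dirus* window further. Good control survival excludes neither error, and a common multiplier cannot repair opposite biases.

Remedy:

1. Rear new adults on 5% multivitamin syrup plus 5% sucrose, changing to 10% sucrose 48 hours after emergence. This removes most of the LC50 inflation and may still benefit survival. That benefit is unconfirmed, so include a sucrose-only group.
2. Repeat each species' concentration series in fresh whole blood.
3. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is concentration, b is baseline mortality and h is slope.
4. Read the new crossing times from a human curve expressed as whole-blood concentration.

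Treat these durations as provisional, since colonies fed spiked meals may differ from wild mosquitoes biting treated people. Some killing also continues below the LC50.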